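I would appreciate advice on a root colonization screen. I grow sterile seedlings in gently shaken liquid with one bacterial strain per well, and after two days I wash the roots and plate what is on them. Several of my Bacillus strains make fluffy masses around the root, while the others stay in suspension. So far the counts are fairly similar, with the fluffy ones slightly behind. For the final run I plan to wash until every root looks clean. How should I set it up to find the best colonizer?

Drop the extra washing. Those masses may be root biofilm, which can grow thicker than the root and mostly shear away during handling. Your counts would then underrate the fluffy strains, and more washing would deepen the bias. Loose pieces may also help found new biofilms, so measure spread to a new root as well.

1. For each strain, colonize two groups of six or more matched seedlings for 48 hours, plus spares for photography.
2. Give every seedling two slow dips in fresh medium, leaving whatever still clings.
3. Photograph the spares in their wells and again after dipping to learn which strains lose material.
4. Harvest the first group for direct counts.
5. Place each intact seedling of the second group in fresh medium next to a sterile one, noting which is which. Add no other bacteria. After 48 hours at about 90 rpm, dip and harvest the new root.
6. Measure each harvested root and vortex it for five minutes with glass sand in 1 mL of saline. Check microscopically for remaining clumps and chains, since both lower counts.
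7. Plate dilutions. Colony-forming units per millimeter (CFU/mm) equal colonies × dilution factor × suspension volume ÷ (volume plated × root length in mm).

Rank mean log CFU/mm for each group separately. If the rankings match, take the leader. If they differ and the photographs show heavy losses, read the direct counts as minimums and favor the new-root ranking. That ranking blends donor load, dispersal, attachment and growth, and it suffers rinsing losses too.

Support for this approach is limited to one Bacillus lineage in hydroponics, and no correction factor exists, so rely on your own photographs. If you can label the finalists, compete each one-to-one against a shared reference. Use pots to check soil persistence and plant benefit.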